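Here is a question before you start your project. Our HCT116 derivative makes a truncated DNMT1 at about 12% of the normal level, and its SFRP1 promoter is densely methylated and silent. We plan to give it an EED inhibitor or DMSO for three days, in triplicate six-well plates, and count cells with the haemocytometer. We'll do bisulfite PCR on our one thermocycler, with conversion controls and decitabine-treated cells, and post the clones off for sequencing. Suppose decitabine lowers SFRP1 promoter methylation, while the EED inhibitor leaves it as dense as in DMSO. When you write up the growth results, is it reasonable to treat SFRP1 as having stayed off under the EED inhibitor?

The proposed inference runs from unchanged promoter methylation to unchanged silence. The methylation result itself looks secure. Conversion controls exclude unconverted DNA masquerading as methylation, and the decitabine sample shows that the assay can recover demethylated molecules. A modest set of clones could miss a few such alleles, but would reveal a wholesale change. Any effect of DMSO is shared by both arms.

The harder issue is whether transcription could rise while the methylation stays. An EED inhibitor disables PRC2 and lowers H3K27 methylation, a layer of repression that bisulfite sequencing does not see. Unchanged DNA methylation is thus expected whether or not the gene responds. Decitabine validates the detection of demethylation, but does not show that demethylation is required for expression.

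In ordinary HCT116 cells, dense CpG island methylation would usually keep a gene silent despite PRC2 inhibition, and the assumption would be fairly safe. Here, however, the truncated DNMT1 is more than a background detail. Besides copying methylation, DNMT1 associates with histone deacetylases and other repressive proteins, so reducing it to 12% may weaken silencing even at promoters that remain methylated. SFRP1 is a Polycomb target, and its silence in this derivative could depend more heavily on PRC2. That dependence is a mechanistic possibility, not an established fact about these cells, but nothing measured excludes it. Three days allows a few divisions, enough to dilute H3K27me3 appreciably.

Cell counts cannot settle the point. SFRP1 antagonizes Wnt signalling and could contribute to slower growth, while EED inhibition could also change growth through many other genes.

Treating SFRP1 as having stayed off therefore risks wrongly dismissing a contributor to the growth result. The sensible plan is to save RNA from the counted wells and run intron-spanning endpoint RT-PCR on the existing thermocycler, with a housekeeping transcript and the decitabine cells as the expected positive. Until then, the write-up should say only that the promoter remained densely methylated.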